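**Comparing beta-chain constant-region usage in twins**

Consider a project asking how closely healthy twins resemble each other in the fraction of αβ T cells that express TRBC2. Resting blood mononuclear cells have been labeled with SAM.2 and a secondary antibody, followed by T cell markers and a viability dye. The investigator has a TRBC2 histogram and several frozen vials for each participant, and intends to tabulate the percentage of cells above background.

A background threshold counts only cells that stain brightly enough to cross it. SAM.2 may make a true frequency near 60% look closer to 40%, and the shortfall varies by person, distorting comparisons between twins. Normalizing to single-positive cells leaves part of this error.

The spare cells should therefore be stained for both chains, using directly conjugated JOVI.1 for TRBC1. Verify that the panel does not dim JOVI.1 and that the secondary recognizes only the TRBC2 antibody. Among live CD3+TCRγδ− singlets, a sound stain yields two separate clusters and only a few percent double negatives. Findings on individual clones vary between laboratories, so perform this check on several donors, trying JX1.1 or KFNM if separation is poor. Then report TRBC2+ cells as a percentage of all αβ T cells.

If no reagent passes, these healthy, resting cells permit a fallback, provided TRBC1 gives two clean peaks. Cut at the valley and calculate 100 × TRBC1-negative αβ cells / all αβ cells. Label this value as inferred, because missed TRBC1+ cells and residual γδ cells inflate it.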